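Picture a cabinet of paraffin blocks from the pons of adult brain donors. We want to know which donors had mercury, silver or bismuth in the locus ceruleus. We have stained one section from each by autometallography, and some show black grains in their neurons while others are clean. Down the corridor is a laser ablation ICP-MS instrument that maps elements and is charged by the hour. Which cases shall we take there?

Take the clean ones along with the stained ones. You might object that the stain is far more sensitive, but it develops only reactive inorganic deposits, whereas the laser measures an element in any form. That difference probably matters more than the detection limit. Expect half or more of your clean cases to show a metal, usually silver. The evidence for that figure is thin and comes mostly from donors with multiple sclerosis, so check it yourselves.

Here is how. Confirm that your known positive stained, then map silver-107, mercury-201 and bismuth-209 on adjacent sections, comparing the same side. Score the maps blind, against blanks and surrounding tissue. Tabulate all four outcomes, and divide the map-only cases by all stain-negative cases, giving a binomial interval.

Don't screen in reverse either, because the stain finds deposits too sparse for the laser.

And when both are positive? You have only candidates. Treat another section with potassium cyanide, under your laboratory's safety procedures, and stain it. Vanishing grains support silver, while surviving grains suggest mercury or bismuth.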